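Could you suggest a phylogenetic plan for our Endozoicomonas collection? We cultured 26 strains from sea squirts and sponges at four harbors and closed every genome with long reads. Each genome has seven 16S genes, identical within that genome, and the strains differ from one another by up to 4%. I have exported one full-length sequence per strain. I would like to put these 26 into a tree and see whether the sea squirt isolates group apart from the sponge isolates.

Align all 26 sequences together, as you intended, adding Hahella and Zooshikella as outgroups. MAFFT Q-INS-i is a reasonable choice because it considers RNA structure.

Pooling Endozoicomonas sequences causes trouble when a genome holds divergent 16S copies. Sequences can then group by copy type, making one strain look like several lineages, and each type needs its own analysis. Your closed genomes show that the copies within every strain are identical. Whichever one you exported, you would get the same tree, so there is nothing to sort or discard.

Infer a maximum-likelihood tree under GTR with gamma-distributed rates, run 1,000 bootstraps, and label the tips by host and harbor. As with any 16S phylogeny, some branches may be poorly resolved, so confirm that the clades you report also appear in parsimony and converged Bayesian analyses.

A supported clade of sea squirt isolates from several harbors would be evidence of association with that broad host group. A clade confined to one harbor could simply reflect location.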